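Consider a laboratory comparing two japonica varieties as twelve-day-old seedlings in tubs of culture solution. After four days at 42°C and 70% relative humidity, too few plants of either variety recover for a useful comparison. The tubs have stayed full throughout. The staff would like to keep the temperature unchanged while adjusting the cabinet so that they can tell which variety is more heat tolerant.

Most people would first lower the humidity, reasoning that plants standing in water can cool themselves freely. This is likely to make matters worse. Roots deliver water at a limited rate, and days of excess transpiration can dry a shoot beyond recovery. Nearly saturated air sacrifices cooling but can keep more seedlings alive.

The better design keeps the 70% treatment and adds one close to 100%. Try exposures around three days to obtain partial survival, then test about 50 seedlings per variety and humidity on three separate occasions. Keep the tubs filled and score regrowth ten days afterward.

Interpret the two varietal differences together. A lead that contracts in saturated air probably owes something to water retention, whereas a lead that endures suggests other defenses as well. Any ranking should therefore state its humidity.

Because the effect is documented in very little material, check that leaves in the drier cabinet lose more water without being hotter. The same direction should not be assumed for short shocks, field crops or rice in flower.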